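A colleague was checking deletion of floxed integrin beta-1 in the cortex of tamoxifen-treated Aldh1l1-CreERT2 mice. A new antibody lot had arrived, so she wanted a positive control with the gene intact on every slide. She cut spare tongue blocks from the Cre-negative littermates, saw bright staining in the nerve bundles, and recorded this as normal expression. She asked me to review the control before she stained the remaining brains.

Match the tongue blocks to the genotyping records, then keep using them. Tongue nerves are an unsafe reference when they come from induced Aldh1l1-CreERT2 carriers, because their Schwann cells can express Aldh1l1 and the driver can lower a floxed protein there. Her blocks came from Cre-negative animals, which have no recombinase, so the gene is intact and her reading is right. She should process the control and brain sections together, include a section without primary antibody, hold the imaging settings constant, and finish the series as planned.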